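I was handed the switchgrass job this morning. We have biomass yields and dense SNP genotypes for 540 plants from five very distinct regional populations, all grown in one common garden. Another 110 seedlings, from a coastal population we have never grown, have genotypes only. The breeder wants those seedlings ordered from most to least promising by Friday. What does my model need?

My habitual structure covariates could scramble even the order among coastal seedlings. A fixed population factor usually costs accuracy, and fixed principal components occasionally cost a lot. Random cross-validation would hide that, since every population stays in training.

I'll fit GBLUP, y = μ + u + e, with only the intercept fixed and a genomic relationship matrix covering all 650 plants, then rank on predicted u. Evidence is mixed, so I'll withhold each population in turn, correlate predictions with yields inside it, and add covariates only for consistent gains.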